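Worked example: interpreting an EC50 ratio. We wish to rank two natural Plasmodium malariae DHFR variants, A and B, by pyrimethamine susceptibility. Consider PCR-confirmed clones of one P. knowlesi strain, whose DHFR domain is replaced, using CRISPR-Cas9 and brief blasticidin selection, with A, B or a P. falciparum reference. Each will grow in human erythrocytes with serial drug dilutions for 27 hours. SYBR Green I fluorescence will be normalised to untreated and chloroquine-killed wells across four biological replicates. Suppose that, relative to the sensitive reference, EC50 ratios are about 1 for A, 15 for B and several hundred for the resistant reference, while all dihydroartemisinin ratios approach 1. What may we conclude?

Let's imagine that our ranking turns out wrong despite tidy controls, and work backwards. The step that dihydroartemisinin cannot check is an antifolate-specific change acquired while making the lines. Clone B might carry an extra copy of the locus, for example, or selection might have altered drug uptake or folate supply.

That change would have to produce a fifteenfold shift in B while sparing A and the sensitive reference. Yet all came from one strain through the same editing, and brief blasticidin selection gives no particular advantage to antifolate resistance. A retained human DHFR marker could cause a large shift, but that is not the selection used here. Modest clonal differences are plausible, whereas an accidental fifteenfold one is unlikely. An independently derived B clone would close that gap.

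We might also worry that 27 hours is too short for pyrimethamine. However, that is about one full P. knowlesi cycle, and the drug blocks the DNA synthesis that SYBR Green reports. Parasites stopped by pyrimethamine might leave slightly more signal than chloroquine-killed ones, but this would mainly lift the bottom of the fitted curve. The several-hundredfold separation of our references shows that the assay resolves DHFR-dependent resistance, and the matching dihydroartemisinin values argue against a general difference in drug response.

We may conclude that A is about as susceptible as the sensitive reference, while B confers roughly fifteenfold lower pyrimethamine susceptibility, well short of the resistant reference. The difference is reasonably attributed to the introduced DHFR sequence. These ratios rank the variants in a common P. knowlesi background, and do not by themselves give enzyme binding constants or predict treatment failure in P. malariae infections.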